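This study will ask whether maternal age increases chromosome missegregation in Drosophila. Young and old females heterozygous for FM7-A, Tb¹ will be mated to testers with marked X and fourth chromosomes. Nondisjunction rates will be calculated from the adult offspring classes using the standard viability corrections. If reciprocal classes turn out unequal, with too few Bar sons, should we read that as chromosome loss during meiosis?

We will not take that shortage as evidence of chromosome loss. This balancer can be an X;4 translocation, with its essential X tip and rDNA on an unmarked fourth. When the pieces separate, Bar no longer tracks the tip, and balancer sons lacking it die. Standard corrections ignore those deaths, so the calculated rates would be unreliable. Any counts obtained with this stock will be excluded from the estimates. We will run both age groups with an intact X balancer and fourth chromosomes from a background that never carried the translocation.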